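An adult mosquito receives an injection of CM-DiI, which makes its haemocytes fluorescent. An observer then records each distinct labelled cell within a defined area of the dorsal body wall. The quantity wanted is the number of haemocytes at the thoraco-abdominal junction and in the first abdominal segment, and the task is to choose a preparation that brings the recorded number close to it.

A cell is recorded only if it stands out from its surroundings. Thus, recorded cells equal labelled cells minus hidden cells.

Cuticle and depth hide some, which ordinarily favours dissection. Here, however, dissection ruptures flight muscle. Ruptured fibres incorporate CM-DiI, the background brightens, and nearby haemocytes lose their contrast. Opening this region therefore conceals more cells than it exposes.

Because the extra background comes from damage, omitting the damage removes it. Mount the cold-anaesthetised animal whole, dorsal surface up and thorax uncompressed, and promptly count through the cuticle, accepting that some cells may remain unseen.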